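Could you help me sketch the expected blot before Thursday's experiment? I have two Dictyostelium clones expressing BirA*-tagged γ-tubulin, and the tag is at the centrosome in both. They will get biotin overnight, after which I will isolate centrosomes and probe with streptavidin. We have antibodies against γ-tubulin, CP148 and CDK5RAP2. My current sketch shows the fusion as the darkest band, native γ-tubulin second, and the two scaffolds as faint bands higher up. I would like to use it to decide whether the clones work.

Redraw it with CDK5RAP2 and CP148 strong, the fusion weak, and native γ-tubulin probably invisible. Dictyostelium γ-tubulin takes up biotin poorly, which outweighs its closeness to the enzyme. That order is qualitative, so attach no ratios to it.

On Thursday, include a ligase-only preparation. Expect the natural carboxylase bands near 77 and 80 kDa to persist in centrosomes, and take care not to mistake them for your fusion.

Load one broad lane per clone and slice the membrane into strips. Develop one with streptavidin and the others with your three antibodies, then line them up. A γ-tubulin antibody band with no streptavidin counterpart means that the protein is there without detectable label.

Accept any correctly localized clone that labels the scaffolds above background, however pale its fusion band. Investigate expression, ligase activity and biotin supply if nothing exceeds the control.

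If a scaffold is missing, make it the bait and read both experiments together. Strong, specific labeling either way supports proximity. Expect tagged CDK5RAP2 to leave γ-tubulin nearly blank too, since moving the enzyme does not make γ-tubulin a better substrate.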